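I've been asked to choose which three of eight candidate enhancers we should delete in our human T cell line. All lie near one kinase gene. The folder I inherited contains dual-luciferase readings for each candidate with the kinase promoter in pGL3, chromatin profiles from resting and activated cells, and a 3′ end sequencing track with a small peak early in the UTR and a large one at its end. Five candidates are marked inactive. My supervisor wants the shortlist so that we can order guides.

That small early peak catches my eye, because it suggests a weak proximal polyadenylation site. I'll check whether its share stays under about 30% in other cell types. pGL3 uses the SV40 late site, where hardly any transcript escapes processing. Ranking on these readings would therefore discard any candidate that works by improving cleavage. I'll relabel the five as "no transcriptional enhancement detected, processing untested."

Before choosing, I need a parallel series, including the promoter-only control, with SV40 swapped out for about 100 bp covering the proximal site and its processing elements on both sides. I'll run both series together, equimolar and Renilla-normalized.

For each candidate I'll calculate fold activation over the matching control. Dividing the proximal fold by the SV40 fold gives my processing estimate. I'll promote a candidate on that basis only if proximal output itself rises and qPCR shows less read-through, with decay and start site unchanged. Perhaps none will qualify, since precedents are few.

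The deletion readout needs changing too. I'll measure long-isoform/total mRNA in resting and activated cells, because total mRNA alone could miss a switch.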